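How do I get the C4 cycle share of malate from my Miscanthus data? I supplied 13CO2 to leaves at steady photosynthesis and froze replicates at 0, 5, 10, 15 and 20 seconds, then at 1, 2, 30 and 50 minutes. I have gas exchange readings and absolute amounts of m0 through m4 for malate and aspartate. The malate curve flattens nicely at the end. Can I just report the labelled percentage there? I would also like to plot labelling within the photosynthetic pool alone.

**Best answer:** You could end up crediting the C4 cycle with malate that has no part in it. Leaves probably hold a pool that labels in seconds, another that labels over minutes, and a nearly inert store. Your flat tail includes the first two, so call it an upper bound.

Use your aspartate to separate them. It shares oxaloacetate with malate, and almost all of it participates in photosynthesis. Start by verifying that its unlabelled share (m0) decays in a single phase, usually to less than 10–20% within two minutes.

Now comes the step that matters most. Plot malate m0 against aspartate m0, both in percent, without averaging replicates. Fit y = a + bx to **just the first 20 seconds**, and look at the residuals for curvature. **Your active percentage is 100 − a.** For instance, an intercept of 82 would mean 18% active, because 82% would remain unlabelled when aspartate was completely labelled. Give the confidence interval, and refit for any new species or condition.

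For your plot, call total malate T. The active amount is T × (100 − a)/100. Remove T × a/100 from the m0 amount, leave m1–m4 alone, and convert back to percentages.

Expect corrected m0 to be near zero around two minutes and m1 to top out at about 75–90%. If m0 later goes negative, that is consistent with slower pools labelling, so don't read those points as photosynthetic kinetics. An early match to aspartate proves nothing, since you built it in.

Also add the 0–5 s slopes of absolute malate and aspartate m1. The sum should at least equal net assimilation, although this only checks your labelling.

The estimate runs low if active malate lags aspartate and high if much aspartate is inactive. It hasn't been independently verified, and labs get mixed results. Work out both numbers for your Miscanthus, since the plateau might be over double the regression estimate or barely above it.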